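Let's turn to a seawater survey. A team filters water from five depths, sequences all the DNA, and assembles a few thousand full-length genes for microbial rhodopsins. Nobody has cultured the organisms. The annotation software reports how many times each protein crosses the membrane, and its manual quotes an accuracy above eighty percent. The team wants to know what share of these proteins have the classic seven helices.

How much of that eighty percent can they count on? They don't know yet. That score was earned on a collection with the near-duplicates removed. Here we are asking almost the same question thousands of times, and if the software overlooks one shared helix, it can keep overlooking it. You may object that the fold is famous, or that the software uses homolog profiles. Neither protects you. Within a family, accuracy may hold or may drop by tens of points.

Now, our evidence comes from older tools on G protein-coupled receptors, and even there labs disagree about which tool wins. You have to measure it for your proteins.

Take well-characterized rhodopsins from every large subfamily, send them through your pipeline with several different predictors, and score each protein as right or wrong. For the final counts, prefer curated annotation or a consensus. In that consensus, each predictor votes at every residue with its accuracy as its weight, experimental topology gets about twenty, and the normalized votes constrain a hidden Markov model. Examine the exceptions before announcing a new architecture.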